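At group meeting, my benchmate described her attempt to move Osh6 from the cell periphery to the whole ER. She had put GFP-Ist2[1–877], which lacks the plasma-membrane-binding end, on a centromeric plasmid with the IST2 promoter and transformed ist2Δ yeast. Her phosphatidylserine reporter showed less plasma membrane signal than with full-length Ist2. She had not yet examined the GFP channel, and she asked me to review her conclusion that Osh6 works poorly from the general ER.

That conclusion is premature. Ist2's disordered tail seems to need both ends anchored, and this truncation can mislocalize and apparently aggregate even with its own promoter. She may have measured loss of functional Ist2. A substitute plasma membrane anchor rescues localization but returns Osh6 to contact sites. I suggested grafting the Osh6-binding region, residues 704–761, onto a well-behaved ER protein with a spacer. This is untested, so she should pilot several versions. Since laboratories report mixed results, she should image each, and her truncation, beside full-length Ist2 and an ER marker.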